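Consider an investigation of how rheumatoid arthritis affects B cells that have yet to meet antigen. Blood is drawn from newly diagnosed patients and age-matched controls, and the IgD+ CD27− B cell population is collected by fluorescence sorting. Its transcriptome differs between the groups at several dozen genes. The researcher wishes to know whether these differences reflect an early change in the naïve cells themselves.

Unequal admixture of memory cells can produce the same pattern, and restaining for the sorting markers cannot expose it. Sequence each donor's receptors, count mutations per sequence, and compare the heavily mutated or switched share between groups. Light mutation alone is inconclusive. Where shares differ, adjust for them or confirm the findings in single cells. Local checking matters because purity estimates are inconsistent, with fluorescence sorts appearing inexplicably cleaner than CITE-seq gates. Reserve supplementary CD20, CD21 and CD24 gating for proven contamination, since it loses cells, rests on computation alone and leaves disease confounding intact.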